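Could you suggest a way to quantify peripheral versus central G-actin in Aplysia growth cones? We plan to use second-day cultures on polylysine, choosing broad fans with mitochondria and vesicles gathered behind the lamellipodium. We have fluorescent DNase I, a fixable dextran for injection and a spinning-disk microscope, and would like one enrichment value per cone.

Dividing DNase I by dextran will handle thickness, but it leaves you treating everything in the numerator as one substance. A measurement that sums several contributions makes any one of them look too large. When brain sections are aligned to an atlas, the algorithm's apparent error includes the mistakes of the expert who marked the landmarks, and those need their own measurement.

Your numerator includes filament pointed ends and mitochondria, since DNase I labels both. In these cones the non-extractable signal is greatest centrally, although the evidence is modest. Mitochondria also exclude dextran, so you would probably report a shallower gradient than exists.

Prepare two sister groups of about a dozen cones, and repeat across cultures. Fix one before permeabilizing. Extract the other alive for 3–5 minutes with 1% Triton X-100 in PIPES stabilizing buffer containing 4% PEG and 10 µM each of phalloidin and taxol, at about 1000 mOsm, then wash once and fix. Stain both with 5 µg/mL DNase I and image identically. For each region, divide the extracted mean by the fixed-first mean, leaving out dextran, which washes away. Report those residual fractions with each cone's peripheral-to-central ratio.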